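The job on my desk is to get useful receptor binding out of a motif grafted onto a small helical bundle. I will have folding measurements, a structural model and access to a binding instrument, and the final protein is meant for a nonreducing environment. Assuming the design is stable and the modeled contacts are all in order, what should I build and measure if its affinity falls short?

My instinct would be to tinker near the motif and leave the rest alone, since the fold is already sturdy. That could cost me the best variant. A disulfide at the remote end can increase apparent affinity more than tenfold and beat nearby pairs, even starting from a melting point around 70°C. This is known for one pair in a designed three-helix bundle, so I need a spread of candidates.

I'll order several constructs with one disulfide apiece, each at a workable bonding distance and clear of receptor contacts. The one I mustn't omit ties together the far ends of the motif-bearing helices using scaffold residues only.

Every construct gets a binding curve, including any I think of as just stabilized. I need purified monomers, a non-reducing gel to verify them, and matching concentration series for the parent and natural binder. No signal from the natural binder sends me back to the assay. No improvement anywhere means checking that the bonds formed, then choosing new sites or redesigning. Given a winner, I'll retest it in solution, rerank there if the gain fades, and keep whichever binds tightest.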